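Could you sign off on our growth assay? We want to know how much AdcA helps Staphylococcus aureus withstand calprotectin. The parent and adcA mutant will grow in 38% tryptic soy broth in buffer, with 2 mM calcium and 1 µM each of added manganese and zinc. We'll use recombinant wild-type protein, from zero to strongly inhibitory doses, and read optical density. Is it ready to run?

I first checked whether your laboratory stress matches the natural one. A substitute that removes fewer nutrients leaves the rest available, and these can change which uptake route cells rely on. That happens with zinc-only calprotectin: the manganese or iron it leaves free probably hinders zinc uptake through the metallophore staphylopine, so an adcA mutant can show a defect that native protein doesn't produce.

For that, however, the site that captures those metals has to be disabled. Yours is wild type, with both sites intact, and your medium adds no excess manganese.

Go ahead as written. Subtract blanks, calculate R for each strain as optical density with protein divided by that without, and report 1 − R(mutant)/R(parent) at each dose as AdcA's contribution against calprotectin.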